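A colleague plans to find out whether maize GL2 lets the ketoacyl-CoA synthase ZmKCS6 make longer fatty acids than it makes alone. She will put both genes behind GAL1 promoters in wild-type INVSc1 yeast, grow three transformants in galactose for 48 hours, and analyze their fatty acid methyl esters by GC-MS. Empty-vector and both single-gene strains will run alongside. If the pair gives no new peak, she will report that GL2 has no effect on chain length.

The host and controls are well chosen, but the culture conditions will give her the wrong answer. With GAL1 and 48 hours in galactose, this pair roughly doubles very long chain fatty acids while stopping at 28:0, the yeast's own limit. With the constitutive GPD promoter and 72 hours in glucose, it makes 30:0. She would be denying an activity that the proteins have.

The promoter, the sugar or the extra day could be responsible, so she should adopt all three together. That works whichever one matters. She should also keep her diploid with its native elongase intact, because the pair gives no extension in haploids lacking ELO3, even under GPD.

My recommendation is to reclone both genes behind GPD on high-copy plasmids and grow all four strains in selective glucose medium at 30°C for 72 hours. She should spike a trace of 30:0 into a spare control sample to confirm that she can detect it. She can then score amount and chain length separately, counting 30:0 found only in the pair as extension.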